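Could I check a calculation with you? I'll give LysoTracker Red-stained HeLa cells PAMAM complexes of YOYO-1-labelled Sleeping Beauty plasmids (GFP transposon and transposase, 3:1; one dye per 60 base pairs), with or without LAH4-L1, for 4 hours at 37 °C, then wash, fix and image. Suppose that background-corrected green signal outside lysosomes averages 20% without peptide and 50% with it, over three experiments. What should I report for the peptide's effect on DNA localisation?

Report that LAH4-L1 raised the share of labelled DNA signal outside LysoTracker-positive compartments from 20% to 50% at 4 hours. That is an increase of 30 percentage points, or 2.5-fold, with the share inside falling from 80% to 50%.

The transposon encodes GFP, so could some of that green be protein? The complexes would have to enter, escape, release their DNA and get it into the nucleus, followed by transcription, translation and GFP maturation. At 4 hours, very few cells will have made appreciable GFP, and fixation stops the process. Meanwhile, one dye per 60 base pairs puts roughly a hundred fluorophores on each plasmid, with multiple plasmids in a complex. A trace of early GFP would not account for a 30-point shift, so I would read the green as DNA.

Give the mean and standard deviation across the three experiments, and compare conditions paired by experiment. The result shows less DNA in acidic compartments with the peptide, consistent with improved endosomal escape.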